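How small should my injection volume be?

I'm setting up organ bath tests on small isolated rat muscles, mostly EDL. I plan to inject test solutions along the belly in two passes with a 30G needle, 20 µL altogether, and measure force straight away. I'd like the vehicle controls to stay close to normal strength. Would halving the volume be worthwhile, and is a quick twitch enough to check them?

**Best answer:** Halving the volume probably won't help, because the main cost comes from inserting the needle. Expect two lengthwise passes to take about 30% off an EDL's maximal specific force even with an empty syringe. Judging by the needle's thickness badly underestimates this. Your 20 µL, if it is saline, should make no noticeable further difference. For stronger muscles, try one pass or shorter tracks first, then keep the number, length and direction constant.

A twitch isn't enough, either. It can look fine when force at 100–200 Hz is clearly reduced, so check there.

Budget for vehicle controls at 0.7 times your normal maximum. That is a rough figure from limited evidence, and it may not suit other muscles or needles. Check it by piloting untouched, needle-only and vehicle muscles on the same schedule. The untouched ones should reach your usual force, with the other two lower and close together. If vehicle sits well below needle-only, then revisit the solution and volume. Judge your test agents against vehicle.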